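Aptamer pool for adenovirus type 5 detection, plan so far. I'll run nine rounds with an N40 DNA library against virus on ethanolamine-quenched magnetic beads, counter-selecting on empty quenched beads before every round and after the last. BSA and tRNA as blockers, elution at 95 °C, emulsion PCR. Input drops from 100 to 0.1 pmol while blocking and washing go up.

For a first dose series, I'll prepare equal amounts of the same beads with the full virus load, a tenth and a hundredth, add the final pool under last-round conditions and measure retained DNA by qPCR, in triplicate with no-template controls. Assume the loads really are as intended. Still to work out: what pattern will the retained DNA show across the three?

Let's start with what bead selection assumes. It is usually done with a purified protein that stays attached, contributes no DNA of its own and is the main difference between target and control beads. A virion offers a repetitive protein surface, which suits us, but it also contains a genome that heating to 95 °C will release. To distort our result, that genome would have to amplify with the library primers about as well as the retained pool does. Without matching primer sites, that is unlikely, and virus beads eluted without any pool would check it.

Next we ask whether we have selected binders to the beads themselves. Ethanolamine-coated surfaces can retain DNA, and lowering the virus load exposes more of that surface, so dominant bead binders would give us a flat or reversed series. But they would have to escape ten counter-selections on that same surface while still being captured efficiently in nine increasingly stringent positive rounds. Some background will survive, but it is unlikely to dominate.

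Finally, could the DNA run out? Our 0.1 pmol is about 6 × 10¹⁰ molecules, and each virion carries 240 hexon trimers. If the full load were, for illustration, a billion particles, sites would outnumber DNA roughly fourfold. In 100 µL that is only about 4 nM sites, so very tight binders could approach complete capture, compressing the first step. At a tenth and a hundredth of that load, sites become limiting. Flattening the whole series would require even the lowest load to capture nearly every binder.

We should therefore expect retained DNA to fall with virus load: most at full load, less at a tenth and least at a hundredth, with Cq rising accordingly. The steps will probably be smaller than the proportional 3.3 cycles, particularly as the lowest load approaches background. Running empty quenched beads with the pool will show us that floor, which no-template controls cannot.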